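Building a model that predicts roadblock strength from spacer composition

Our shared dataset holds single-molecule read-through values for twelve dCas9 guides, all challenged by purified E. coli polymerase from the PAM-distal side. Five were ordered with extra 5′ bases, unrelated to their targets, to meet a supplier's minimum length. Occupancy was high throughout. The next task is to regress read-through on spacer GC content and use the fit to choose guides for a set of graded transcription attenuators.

A fit to all twelve would blame spacer composition for weakness introduced by the padding, and the attenuators would inherit that error. Unpaired 5′ bases raise PAM-distal read-through, probably by helping the RNA lift off the DNA as polymerase rezips the bubble.

1. Classify every 5′ end as unmodified, unpaired, mismatched or able to pair with the displaced strand. The last class bridges the bubble and strengthens the block, so extension length alone is a poor predictor.
2. Obtain the five padded guides without padding and remeasure them. High occupancy does not rescue the old values, because eviction happens after binding.
3. Run the padded versions alongside. Support for the tail effect is limited, and its dependence on length is unknown, so no standard offset can be subtracted.
4. Match chase time and GreB, and correct for missing or spontaneously lost proteins, since these also shift apparent read-through.
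5. Fit only unmodified guides, and build the attenuators with those same ends. If you need a stronger setting, calibrate a bridging inverted repeat of five to seven nucleotides separately.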